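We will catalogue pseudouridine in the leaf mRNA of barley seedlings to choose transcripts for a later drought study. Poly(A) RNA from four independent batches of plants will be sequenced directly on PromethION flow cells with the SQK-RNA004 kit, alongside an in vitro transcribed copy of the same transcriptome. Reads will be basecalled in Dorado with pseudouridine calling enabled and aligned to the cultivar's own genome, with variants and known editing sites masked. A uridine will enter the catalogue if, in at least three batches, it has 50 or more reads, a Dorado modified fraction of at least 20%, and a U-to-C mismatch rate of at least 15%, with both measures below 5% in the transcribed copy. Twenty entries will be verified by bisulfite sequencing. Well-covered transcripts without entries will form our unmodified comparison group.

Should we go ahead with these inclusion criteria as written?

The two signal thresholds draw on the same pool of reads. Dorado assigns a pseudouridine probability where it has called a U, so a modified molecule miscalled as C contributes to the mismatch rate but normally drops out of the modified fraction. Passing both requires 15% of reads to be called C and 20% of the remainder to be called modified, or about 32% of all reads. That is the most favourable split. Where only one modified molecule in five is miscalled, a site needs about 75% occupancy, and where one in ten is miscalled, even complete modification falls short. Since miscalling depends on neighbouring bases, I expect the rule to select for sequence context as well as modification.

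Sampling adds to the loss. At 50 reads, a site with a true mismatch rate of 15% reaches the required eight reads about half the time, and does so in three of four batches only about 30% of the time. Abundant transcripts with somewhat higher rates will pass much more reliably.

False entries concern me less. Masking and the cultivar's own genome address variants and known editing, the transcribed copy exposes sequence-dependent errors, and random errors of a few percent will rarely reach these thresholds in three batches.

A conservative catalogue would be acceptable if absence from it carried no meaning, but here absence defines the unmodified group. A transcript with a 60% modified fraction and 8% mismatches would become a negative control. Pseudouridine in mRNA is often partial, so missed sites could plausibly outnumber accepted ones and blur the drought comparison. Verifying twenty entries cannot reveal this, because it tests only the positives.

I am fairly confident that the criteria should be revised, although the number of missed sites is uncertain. Which signal, then, should decide entry? A C call says only that the read disagrees with the reference. Mismapping or another modification could cause that, and the transcribed copy would not reveal the latter, so adding C calls to the modified count risks false entries. The Dorado fraction is aimed at pseudouridine itself, and the more accurately RNA004 reads a modified base as U, the less mismatch even a fully modified site will show. A lower mismatch cutoff would carry the same risk.

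I would drop the mismatch requirement. Admit a site with at least 50 reads called U when its Dorado fraction, minus the background in the transcribed copy, reaches 20% in three batches. Laboratories report mixed results on how much miscalling remains with this chemistry, so check both measures on known pseudouridines, such as modified oligonucleotides with unmodified partners. Keep transcripts with intermediate Dorado signal or unexplained mismatches out of the comparison group, which should contain only those that stay near background.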